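Two Acinetobacter cultures, diluted to the same cloudiness, can leave very different amounts of biofilm on glass a day later. The one whose starter stood unshaken leaves more, probably because accumulated signals readied its cells to attach. The general point is that equalising the start of a test doesn't equalise preparation for it.

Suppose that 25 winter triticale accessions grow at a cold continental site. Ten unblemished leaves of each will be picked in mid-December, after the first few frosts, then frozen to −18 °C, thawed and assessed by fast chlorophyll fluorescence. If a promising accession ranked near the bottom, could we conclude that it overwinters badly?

A uniform test is being trusted without asking what state the material arrives in, although such states outlast their causes. Match the parts:

- Starter handling: the weather before picking.
- Equal dilution: the shared freezing program.
- Biofilm yield: fluorescence after thawing.

The match is one of pattern only, and it warns that a low rank could cost us a hardy accession.

**Answer:** No. In triticale, December rankings track survival weakly, and February rankings track it better. The unproven explanation is that photosynthetic membranes need repeated natural freezing to reflect whole-plant tolerance.

**What to do:** Retest all accessions on undamaged leaves after weeks of frost, before spring growth. Using accession means, confirm that reaction-center density, trapping and electron transport per cross-section each correlate negatively with dissipation, typically at −0.4 to −0.8. Positive or mixed signs suggest too little acclimation, so resample later.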